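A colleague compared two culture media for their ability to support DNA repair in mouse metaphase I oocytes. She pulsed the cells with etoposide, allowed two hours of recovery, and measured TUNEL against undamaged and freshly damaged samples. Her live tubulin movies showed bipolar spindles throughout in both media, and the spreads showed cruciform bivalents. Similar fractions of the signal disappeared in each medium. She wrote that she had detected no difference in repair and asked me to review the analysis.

Her reading is sound. Fading TUNEL becomes misleading when oocytes carry damage through a recovery period without microtubules. That combination disorganises bivalents and probably hides surviving breaks from the labelling enzyme. Her movies show that the spindles lasted through recovery in both media, and the bivalents kept their shape, so this cause of under-detection is absent. I told her to keep the analysis, plot (recovered − undamaged)/(freshly damaged − undamaged) for each replicate, and report the difference between media with its confidence interval.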